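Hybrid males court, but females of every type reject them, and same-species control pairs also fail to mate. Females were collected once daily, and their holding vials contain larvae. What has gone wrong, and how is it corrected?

The females have already mated. Larvae in the holding vials mean that fertile males reached them, and recently mated females reject courting males of any kind, which explains why the controls failed too. Assuming these are Drosophila, a daily collection leaves plenty of time for mating with brothers, since melanogaster and its close relatives can mate from about eight hours after eclosion at 25 °C. These trials therefore say nothing yet about the hybrids' attractiveness and need repeating.

Discard those females. Clear every adult from the bottles in the morning, including any stuck to the food or sides, and collect at intervals of no more than six hours at 25 °C. Overnight, keep the cleared bottles at 18 °C and collect within about 16 hours. If only one collection a day is possible, take just the pale, newly emerged females with the dark meconium spot visible in the abdomen, and set up extra bottles to make up the numbers.

A stray male in the holding vials would have the same result, so look through the old ones before throwing them out. Young males are pale and easily mistaken for females, so sort by genitalia and sex combs. Hold the new females in groups of five to ten for three to five days, and check each vial for larvae before use. Virgins lay unfertilised eggs, so eggs alone are fine, but any larvae disqualify the whole vial.

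Before repeating the full experiment, run 10 to 20 same-species pairs. Most should mate within an hour or so. If confirmed virgins still refuse, check that they are old enough for the species, allow at least two days after carbon dioxide, transfer them by aspirator and test soon after lights on. Once the controls mate, run them alongside the hybrids in every session, and any rejection that remains specific to hybrid males can be treated as a real result.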